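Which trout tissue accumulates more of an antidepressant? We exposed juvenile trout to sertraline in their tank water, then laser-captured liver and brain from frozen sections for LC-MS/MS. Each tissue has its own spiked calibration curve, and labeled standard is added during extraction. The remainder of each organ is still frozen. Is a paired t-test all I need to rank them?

You need recovery estimates first. Microdissection may miss more drug in one organ than the other, even flipping their order, and standards spiked at extraction cannot expose earlier losses or unreleased drug.

Homogenize and assay the leftover organs from those same fish. For each organ, take the geometric mean of the per-fish microdissected-to-homogenate ratios, and divide your microdissected values by it. Then compare organs, including both factors' uncertainty. Homogenates are an imperfect anatomical match, but without some such reference, a significant test could simply reflect unequal recovery.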